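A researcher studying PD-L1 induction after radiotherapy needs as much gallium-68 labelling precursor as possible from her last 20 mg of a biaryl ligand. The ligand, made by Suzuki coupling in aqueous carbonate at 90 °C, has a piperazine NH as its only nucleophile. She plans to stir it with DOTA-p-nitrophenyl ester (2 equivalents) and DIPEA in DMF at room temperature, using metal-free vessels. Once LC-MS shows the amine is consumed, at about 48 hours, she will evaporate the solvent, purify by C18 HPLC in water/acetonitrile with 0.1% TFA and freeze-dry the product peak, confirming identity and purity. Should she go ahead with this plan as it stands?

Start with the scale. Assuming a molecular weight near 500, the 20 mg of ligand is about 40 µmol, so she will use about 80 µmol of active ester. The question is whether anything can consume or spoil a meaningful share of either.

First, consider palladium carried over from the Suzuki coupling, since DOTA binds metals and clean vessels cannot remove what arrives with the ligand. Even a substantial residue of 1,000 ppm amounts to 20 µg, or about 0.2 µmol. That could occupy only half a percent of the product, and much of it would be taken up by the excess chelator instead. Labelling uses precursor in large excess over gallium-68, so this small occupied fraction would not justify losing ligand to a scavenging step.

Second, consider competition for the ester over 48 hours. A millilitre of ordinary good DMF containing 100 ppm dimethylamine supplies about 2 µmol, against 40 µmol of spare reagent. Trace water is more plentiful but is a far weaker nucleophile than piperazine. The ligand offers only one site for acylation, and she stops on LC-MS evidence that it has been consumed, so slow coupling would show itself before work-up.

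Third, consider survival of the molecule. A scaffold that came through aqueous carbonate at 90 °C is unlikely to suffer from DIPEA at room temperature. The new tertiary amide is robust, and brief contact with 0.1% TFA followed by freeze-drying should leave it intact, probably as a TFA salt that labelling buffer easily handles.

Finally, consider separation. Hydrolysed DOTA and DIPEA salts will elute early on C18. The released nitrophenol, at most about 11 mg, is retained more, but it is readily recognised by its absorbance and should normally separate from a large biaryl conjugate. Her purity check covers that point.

Purity, however, does not show how much conjugate was left in other peaks. Could the chelator's free acids be modified by the spare reagent? The plan alone cannot answer that, but experimental evidence on this ester, though limited, shows that the conjugate can pick up one to three extra p-nitrophenyl groups by an uncertain route. These adducts revert to product on heating, so immediate purification risks wasting recoverable material.

She should add a step before evaporation. If LC-MS shows later peaks at successive increments of 121 Da, she should stir the still-basic mixture at 70 °C for 3 hours, which this robust scaffold should withstand. After confirming that they have disappeared, she can proceed to HPLC.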